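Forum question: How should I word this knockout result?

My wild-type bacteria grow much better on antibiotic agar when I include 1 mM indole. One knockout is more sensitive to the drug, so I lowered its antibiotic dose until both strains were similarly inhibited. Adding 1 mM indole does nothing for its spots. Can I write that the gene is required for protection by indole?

Best answer: So far, you can only write that protection was not detected at 1 mM. A mutation can move the protective indole concentration up or down, and adjusting the antibiotic doesn't check for that.

Keep your matched drug doses and spot dilutions of both strains on 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without antibiotic. Enclose each concentration separately, since the vapour protects. If nothing helps, try 0.05 mM, 2 mM if tolerated, and neighbouring drug doses. Reproducible protection anywhere rules out a strict requirement. Only a flat response, restored by complementation, supports one within that range.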